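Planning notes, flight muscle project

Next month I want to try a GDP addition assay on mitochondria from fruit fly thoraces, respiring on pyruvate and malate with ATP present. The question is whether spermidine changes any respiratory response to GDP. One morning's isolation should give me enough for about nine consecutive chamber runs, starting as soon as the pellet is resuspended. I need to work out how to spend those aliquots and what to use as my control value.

I can only use a simple control mean if early and late aliquots behave alike. In fresh wild-type baker's yeast mitochondria with succinate and ATP, they don't: 1 mM GDP gives about a twofold rate in trace one and only about 1.25-fold afterward. With another species and other substrates, I should treat that as a risk to test. If it applied, a leading control would inflate my reference and I could blame spermidine for the difference. Counterbalancing within the isolation would still leave one condition holding the first run.

My pilot will therefore be three identical GDP traces without spermidine, starting in a clean chamber and timed from isolation. If they all agree, I can pool controls normally.

If the response drops, each experimental day needs an untreated first trace that I report separately. After that come vehicle runs some 20 minutes apart until two neighbors agree, then alternating spermidine and vehicle, with vehicle last to confirm the plateau. Nine aliquots would allow three spermidine runs at best.

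I'll give the first isolation to the pilot.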